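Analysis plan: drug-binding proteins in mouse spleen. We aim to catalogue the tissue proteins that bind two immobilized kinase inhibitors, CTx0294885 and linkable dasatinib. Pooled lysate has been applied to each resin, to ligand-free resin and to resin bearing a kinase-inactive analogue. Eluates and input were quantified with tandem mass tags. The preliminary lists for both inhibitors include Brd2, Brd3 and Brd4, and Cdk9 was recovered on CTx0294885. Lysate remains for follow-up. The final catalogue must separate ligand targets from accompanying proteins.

Proteins reach these eluates by binding the ligand, riding on a bound partner or sticking to the matrix. Assigning every non-kinase to the last two routes would miss targets, because kinase inhibitors can occupy bromodomain pockets even without an evident acetyl-lysine mimic. Recovery of Cdk9 is expected on broad-spectrum resin and cannot decide the matter.

1. We will check each ligand's record. Both enrich BRD2, BRD3 and BRD4, although more weakly than VI16743 does. That evidence is enrichment alone, so we will test it in spleen.

2. We will calculate enrichment against ligand-free resin. Analogue binders will not be subtracted, because a kinase-inactive compound may still bind bromodomains.

3. We will examine Brd2 and Brd3 closely. Both lack the C-terminal motif by which Brd4 recruits Cdk9-cyclin T, so their enrichment favors bromodomain binding.

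4. Our central rule is that jointly enriched family members enter the catalogue as "putative direct binder, probably through its bromodomains; indirect capture not excluded." Indirect capture remains a good explanation if Brd4 appears with Cdk9 and cyclin T while Brd2 and Brd3 are detected in the input but unenriched.

5. We will run separate dose series of free ligand, a BET bromodomain inhibitor and a selective Cdk9 inhibitor. Free ligand establishes specificity only. Displacement by the BET inhibitor, with retention as Cdk9 leaves, will support direct binding. Tracking Cdk9 under kinase-selective competition will support indirect capture.

6. We will correct for depletion by repeating the pulldown on the vehicle control's flow-through. For each protein, apparent Kd = free-ligand EC50 × (second pulldown intensity / first pulldown intensity).

7. We will test the site using pocket mutants equivalent to human BRD4 Y97A and Y390A, for the first and second bromodomains. If a resin binds both domains, a competitor selective for one will look misleadingly weak, which we will allow for when interpreting its curve.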